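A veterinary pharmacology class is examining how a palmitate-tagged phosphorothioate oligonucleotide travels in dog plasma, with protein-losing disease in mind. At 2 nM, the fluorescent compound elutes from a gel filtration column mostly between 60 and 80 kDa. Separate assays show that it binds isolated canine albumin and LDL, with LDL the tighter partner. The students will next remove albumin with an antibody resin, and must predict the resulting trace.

**1. Does tight LDL binding mean the peak will move to LDL?**

No. Abundance matters as well, and the list of carriers is incomplete. The phosphorothioate backbone binds proteins such as histidine-rich glycoprotein (HRG), which is close to albumin in size. The original peak therefore does not prove albumin binding either.

**2. How should the prediction be calculated?**

Measure Kd for HRG, transferrin, HDL and LDL, with and without the palmitate, and measure their concentrations after depletion. For each, calculate w = binding-site concentration/Kd. Its share is about w/(1 + Σw), and shares are summed within each elution window. As an exercise, suppose HRG has 1,000 nM sites and a Kd of 5 nM, while all lipoproteins together weigh 50. HRG then carries 200/251, or about 80%, and the main peak stays put.

**3. What would establish the answer in dogs?**

Run the depleted plasma beside free probe and unconjugated controls. If the peak persists, check for residual albumin, then remove HRG and add it back. HRG is only a candidate, and species may differ.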